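A microbiologist would naturally assume that inducing TfoX, a regulator of DNA uptake, reveals how transformable a harmless Vibrio strain is. Yet some weak performers improve enormously when given a second regulator, QstR, which they probably make too sparingly.

Similarly, a mutant PIEZO1 channel can seem deaf to the drug Yoda1 at rest but respond fully during stretch, possibly because force exposes another site. Each simple test omits something that the response needs.

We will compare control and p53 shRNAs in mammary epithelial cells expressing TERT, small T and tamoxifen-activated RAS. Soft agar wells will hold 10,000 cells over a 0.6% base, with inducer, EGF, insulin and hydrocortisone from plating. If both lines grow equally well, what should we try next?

Every well offers the same easy conditions, so a restraint that needs a second signal could pass unnoticed. Deprivation may be to p53 what QstR or stretch is above, and without it we could discard a good hairpin.

Constant EGF, insulin and hydrocortisone can allow colonies even with functional p53, obscuring the knockdown. Change the feeding first:

1. Wash both lines in supplement-free medium.
2. Omit all three supplements from both layers and the overlay, but include inducer.
3. Resume complete medium with inducer on day 3.
4. Count at three weeks alongside continuously supplemented wells, looking for suppressed controls and abundant knockdown colonies.
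5. If controls stay high, check for serum or pituitary extract and try a longer withdrawal.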